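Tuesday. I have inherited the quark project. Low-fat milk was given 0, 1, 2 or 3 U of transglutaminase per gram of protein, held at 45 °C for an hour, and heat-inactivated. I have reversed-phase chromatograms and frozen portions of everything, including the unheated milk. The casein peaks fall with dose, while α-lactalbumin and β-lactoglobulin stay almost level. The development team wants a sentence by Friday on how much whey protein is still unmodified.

Those falling casein peaks bother me, because the cross-linked material has gone somewhere. Milk contains about four times as much casein as whey protein, so a small share eluting under the whey peaks could fill the gap left by a real loss. Level peaks would look the same either way. Co-elution is only the likely mechanism, but I can test for loss directly.

First I will divide each whey area by its value in the heated zero-dose sample. Anything above one by more than my repeatability means interference, since the enzyme makes no whey protein. Anything near one leaves the question open.

What I need most is a different basis for separation. Size exclusion would mix casein monomers with whey proteins, so I will load the series on a non-reducing 4–20% SDS gel beside milk protein standards. The unheated milk will reveal what heating alone did. If the whey monomer bands weaken with dose, I will report modification, giving a percentage only after calibrated densitometry. If the gel is not ready, Friday's sentence will say that survival has not been established.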